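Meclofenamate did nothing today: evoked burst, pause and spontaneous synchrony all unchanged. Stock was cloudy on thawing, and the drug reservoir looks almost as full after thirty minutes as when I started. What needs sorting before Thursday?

Delivery needs sorting first, then the stock. A nearly full reservoir means the drug probably never reached the tissue, so today says nothing about gap junctions. At 1 to 2 mL/min, I should have used 30 to 60 mL.

1. I'll run the drug line into a measuring cylinder for five minutes and compare it with the control line. The likely faults are a closed valve or pinched tube, an airlock, or precipitate blocking the line. If the bath kept flowing today, it was probably still drawing control solution, which points to the valve. After flushing and priming, I'll run dye through to time its arrival, and replace the tubing if flow is still slow.

2. The cloudy stock goes in the waste, since its dissolved concentration is unknown. I need to check that the bottle is the sodium salt, because the free acid dissolves poorly in water. On Thursday I'll make it fresh at 50 mM in water and dilute 1:500 into warm, stirred saline for 100 µM, checking that it stays clear after bubbling. If it won't dissolve, I can use 100 mM in DMSO, with 0.1% DMSO in the control too.

3. For the run, I'll record ten minutes of stable baseline, mark the reservoir level and confirm that it's falling within two minutes of switching. The block develops slowly, so I'll allow 20 to 30 minutes from arrival. Washout can be slow and incomplete, so this goes last in the session.

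Spontaneous synchrony is my best check that the drug is working, particularly any narrow correlation peaks between neighbors. If those shrink while the burst or pause persists, that phase probably doesn't depend on that coupling. I'll score the two separately, because with optic nerve shocks a working block can remove the pause yet spare the burst, possibly because the shock changes the cells' own excitability. If everything fades, including directly evoked spikes, I should suspect toxicity or rundown and try 50 µM. If nothing changes despite confirmed flow and a clear solution, I'll try 100 µM carbenoxolone, so I should check tomorrow that we have some.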